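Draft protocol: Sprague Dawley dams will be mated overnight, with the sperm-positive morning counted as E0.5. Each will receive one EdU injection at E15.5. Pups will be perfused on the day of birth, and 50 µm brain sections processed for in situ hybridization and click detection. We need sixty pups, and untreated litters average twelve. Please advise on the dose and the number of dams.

Comments: About a week separates exposure from collection. Over such an interval, a tool that is tolerated briefly can kill what it was meant to report on. In cultured sensory neurons, for instance, a fragment used to displace a Golgi scaffold protein suits early readouts but lowers survival during days of filming.

Here the embryos must last the interval, and dividing sixty by twelve could leave you short. A single EdU injection above about 25 mg/kg, including the familiar 50, can reduce rat litters, probably through delayed cell damage. Settle the dose before enlarging the order.

1. Start at 25 mg/kg. Between 10 and 25 mg/kg, neurons label clearly and litters are little affected.
2. Allow for ordinary variation. With a standard deviation of three pups, six pregnant dams give roughly 95% assurance of sixty.
3. Order in stages, checking early births against colony records.
4. If litters are small and labelling is strong, reduce toward 10 mg/kg.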